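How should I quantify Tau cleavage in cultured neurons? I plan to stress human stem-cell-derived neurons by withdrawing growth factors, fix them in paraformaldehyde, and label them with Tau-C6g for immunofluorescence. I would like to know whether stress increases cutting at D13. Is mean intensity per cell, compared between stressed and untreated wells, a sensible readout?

It is sensible only once you have shown that the fluorescence depends on the cut. In paraffin brain sections, Tau-C6g stains even wild-type mice, whose Tau is described as lacking the epitope. That does not tell us how it behaves in fixed human cultures, but it is good reason to check. Untreated wells cannot settle the matter, because they contain human Tau and stress could also change unrelated staining.

The most important addition is a sample with no epitope. Tau-knockout neurons from the same parental line would suit you well.

1. Fix and stain the epitope-free cells, your test cells and a positive control together. Give each a matching well without primary antibody, and keep imaging settings identical.
2. Deal first with any background in the wells without primary.
3. Examine the epitope-free cells that received Tau-C6g. If they still fluoresce, do not use this stain to measure cleavage.
4. If they are blank and the test cells stain, preincubate one portion of antibody with Caspase-6-digested recombinant Tau and another with undigested Tau. Only the digested Tau should remove the signal.

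If the stain fails, a denaturing blot is worth trying. Digest 189 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37 °C for 1 or 4 hours, and run it beside 20 µg of neuronal lysate. Include undigested Tau and wild-type mouse lysate as negatives, plus knockout lysate if you have it. Tau-C6g does detect the digested recombinant protein, but that is no guarantee it will find the fragment in your cells, so a missing band does not exclude cleavage. With a failed stain and an empty blot, the answer is undetermined and you need another method.

Spend your first plate on the controls, and start the stress comparison by imaging only if they all pass.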